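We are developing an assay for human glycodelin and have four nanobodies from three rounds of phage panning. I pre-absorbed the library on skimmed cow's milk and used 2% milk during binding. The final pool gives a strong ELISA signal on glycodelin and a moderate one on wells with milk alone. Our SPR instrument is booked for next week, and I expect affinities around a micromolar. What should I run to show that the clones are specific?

Your most important control is purified bovine β-lactoglobulin. It is a lipocalin related to glycodelin, and it is the main whey protein in your blocker. Pre-absorption and soluble milk can leave binders to milk proteins in the pool, so your milk-only signal may come from cross-reactive clones. How often this happens is poorly established, and you will need to measure each clone.

1. Immobilise glycodelin and β-lactoglobulin at comparable densities.
2. Flow each nanobody over both in twofold steps from about 0.08 to 10 µM, going lower if responses saturate.
3. Test binding to BSA at the top concentration. This detects stickiness, but a negative result cannot exclude binding to another lipocalin.
4. Run the unselected parent scaffold against the same panel.
5. Using one fitting model, report Kd(β-lactoglobulin)/Kd(glycodelin). Mark any Kd above 10 µM as approximate.

A ratio near one means the clone cannot tell the two apart. Binding to both, with BSA and the parent negative, suggests a shared epitope. If selectivity is inadequate, switch blocker, counter-select with purified β-lactoglobulin, and repeat the titrations.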